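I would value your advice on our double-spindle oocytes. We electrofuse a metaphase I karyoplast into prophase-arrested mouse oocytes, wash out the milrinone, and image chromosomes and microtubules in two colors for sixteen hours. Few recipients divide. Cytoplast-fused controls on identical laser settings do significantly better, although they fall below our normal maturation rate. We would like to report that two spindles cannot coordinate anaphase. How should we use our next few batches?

Mature half of your recipients and half of your controls away from the microscope, and film the rest. Identical laser settings do not guarantee identical harm: a second spindle might leave oocytes less able to withstand imaging, and your controls already look stressed.

Keep labeling, electrofusion, medium and timing constant. Count polar bodies everywhere at sixteen hours, then make spreads, since extrusion can occur without segregation. Compare the control-minus-recipient gap on and off the microscope. Only a gap among unfilmed oocytes supports an intrinsic defect. Until then, report reduced anaphase entry under imaging, possibly from sensitization.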